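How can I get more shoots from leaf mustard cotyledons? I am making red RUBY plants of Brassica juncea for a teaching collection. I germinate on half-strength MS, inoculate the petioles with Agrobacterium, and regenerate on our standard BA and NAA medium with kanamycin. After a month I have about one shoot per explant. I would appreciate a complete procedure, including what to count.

Start with the seedlings. Infection itself can sharply reduce regeneration, and tenoxicam, which dampens plant immunity, may recover part of the loss. In Chinese cabbage, supplying it at germination can give around 40% more shoots. The intuitive choice of adding it alongside the bacteria appears to do nothing, as does adding it during shoot induction. Defences may need lowering beforehand, though that is unproven. Evidence is limited to one dose and success varies among Brassicas, so check the timing in mustard.

1. Germinate sterilised seed with 50 µM tenoxicam, and keep this group's later media free of it. Prepare separate groups treated only during co-cultivation or only during shoot induction, plus solvent controls and uninfected explants. Aim for three replicates of 50 explants each.
2. Cut off the cotyledons and dip the petioles for about two seconds in Agrobacterium at an OD600 of 0.2.
3. Co-cultivate in the dark at 23 °C for three days.
4. Transfer to medium containing BA, NAA, silver nitrate and an antibiotic that clears Agrobacterium. Keep about ten explants per plate at 25 °C under 14 hours of light.
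5. In a parallel set of inoculated explants, compare your standard NAA with several higher doses at the same BA. A recipe developed without infection can provide too little auxin.
6. Drop the kanamycin and avoid hygromycin. Both depress regeneration further, and RUBY lets you spot positives by eye.
7. At 25–30 days, divide all shoots by explants for regeneration efficiency, and red shoots by explants for transformation efficiency.
8. Root and genotype the red shoots. Note each one's source explant, because neighbours may share an event.

Treat the dip and culture settings as starting points. Keep tenoxicam if it beats the solvent control, remembering that extra shoots do not guarantee extra independent lines.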